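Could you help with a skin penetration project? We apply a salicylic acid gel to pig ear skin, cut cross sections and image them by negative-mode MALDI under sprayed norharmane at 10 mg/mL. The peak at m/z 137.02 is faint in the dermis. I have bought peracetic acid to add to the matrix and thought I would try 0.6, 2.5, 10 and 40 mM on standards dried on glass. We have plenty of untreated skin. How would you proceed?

Your signal is produced from crystals that grow as the spray dries on skin, and it tends to be strongest when they are small and uniform. Peracetic acid encourages that only around 5 mM. You can expect almost nothing at 1 mM and less signal than plain matrix at 10 mM, so your series jumps over the likely best region. Glass can also mislead, because crystals grow differently there.

1. Dry matching droplets of 1 mM salicylate onto untreated dermis, using three sections per condition.
2. Apply matrix with 0, 2, 3.5, 5 or 7 mM additive, holding the sprayer settings constant.
3. Divide each mean droplet intensity by the additive-free mean.
4. Check the coatings with a polarizing microscope. Keep a level that gives fine, even coverage and an improvement larger than the scatter. If two are equal, use less.
5. In treated skin, check for smearing and confirm the 137.02 to 93.03 fragmentation. Unspotted, untreated skin should be blank.

This window rests on sparse evidence from other tissues, so your comparison must establish it for skin.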